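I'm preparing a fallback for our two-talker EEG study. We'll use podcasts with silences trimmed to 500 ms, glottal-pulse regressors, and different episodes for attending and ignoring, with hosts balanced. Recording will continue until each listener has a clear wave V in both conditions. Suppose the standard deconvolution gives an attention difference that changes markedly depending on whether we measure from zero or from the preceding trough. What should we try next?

Most people would collect more data, but your stopping rule already ensures that the peaks stand above the noise.

When an effect depends on where you measure from, ask what the peak is sitting on. Deconvolution can stretch a large, slow response across neighbouring lags, including those before the sound. If that response differs between conditions, it raises or lowers an otherwise unchanged peak.

Your trimmed silences supply just such a response. At 500 ms they still evoke strong cortical activity as speech stops and resumes, and attention modulates it. The resulting shift runs through the 0–15 ms window and is larger with glottal-pulse regressors. You could report either brainstem enhancement or suppression that isn't there, depending on its sign in your data.

First, plot long negative lags and look for slow separation well before zero. Don't count on a high-pass filter to remove it. Find every silence over 490 ms in each host's own audio, and zero the filtered EEG whenever either host has one. Keep all samples in place and use the same masked data for both responses, preferably with auditory-nerve-model regressors. If separation persists, extending the mask over the onset response is reasonable, though untested.

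One change can't wait for the fallback. Different episodes from the same host can evoke unequal responses without any attention effect, and masking won't repair that. Before you record, arrange for every episode to be heard once attended and once ignored, in counterbalanced order.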